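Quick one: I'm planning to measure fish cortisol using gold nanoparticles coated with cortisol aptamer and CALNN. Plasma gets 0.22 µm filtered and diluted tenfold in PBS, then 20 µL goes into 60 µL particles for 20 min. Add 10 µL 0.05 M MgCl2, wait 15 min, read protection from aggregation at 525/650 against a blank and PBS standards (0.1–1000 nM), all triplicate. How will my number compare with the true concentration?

The assay reports how well particles resist magnesium, so anything that stabilizes them counts as cortisol. The comparison depends on what plasma contributes that the PBS standards lack.

The main candidate is protein, which passes through a 0.22 µm filter. Fish plasma contains roughly 30 to 50 mg/mL, leaving about 1 mg/mL during incubation after the overall fortyfold dilution. That is on the order of 10 µM protein, whereas 100 nM plasma cortisol becomes 2.5 nM. The aptamer and CALNN coating should reduce adsorption, but protein is present in large excess over the amount needed to cover the particles. Even a partial layer can hinder the close contact required for aggregation. A PBS blank cannot correct for this, and on a curve spanning four decades, a modest shift in ratio becomes a large concentration error.

Small molecules could also contribute. Cortisone and related steroids may cross-react with the aptamer, but they would need comparable abundance and affinity to matter, and would probably add a much smaller error. Free amino acids are unlikely to displace a thiol-anchored coating appreciably in 20 minutes.

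In the opposite direction, plasma proteins bind some cortisol and could hide it from the aptamer. Binding in fish is generally weaker than in mammals, and dilution favors release, so this is unlikely to offset the stabilization.

The number will most likely be too high, possibly by a large factor, with even low-cortisol plasma appearing protected and real differences between fish compressed. The size of the bias needs a test: charcoal-stripped plasma run through the same procedure should reveal the false signal. For measurement, extract the plasma with ether or ethyl acetate, dry it, redissolve it in PBS and check spike recovery. Standards in stripped plasma are an alternative only if they still give a usable response.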